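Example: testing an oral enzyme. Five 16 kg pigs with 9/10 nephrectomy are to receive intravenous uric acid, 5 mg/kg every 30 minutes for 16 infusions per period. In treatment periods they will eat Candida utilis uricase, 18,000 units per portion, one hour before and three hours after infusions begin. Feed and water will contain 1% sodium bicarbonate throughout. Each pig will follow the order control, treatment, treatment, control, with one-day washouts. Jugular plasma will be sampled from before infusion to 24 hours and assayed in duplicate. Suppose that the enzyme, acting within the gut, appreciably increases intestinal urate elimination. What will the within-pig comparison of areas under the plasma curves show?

Each pig receives 80 mg/kg of urate per period, about 1.3 g. It can leave through the remnant kidney, be oxidised by the pig's own liver uricase, or pass into the gut, where the enzyme converts it to allantoin and prevents reabsorption. With a fixed dose, the area above baseline varies inversely with total clearance. The liver route therefore dilutes the treatment effect, but it operates in every period and cannot reverse it. As a rough illustration, raising total clearance by a quarter would lower the area by a fifth.

Carryover could matter if much urate or enzyme survived the washout. Liver uricase should bring urate back near baseline well before the next period, even with little kidney left, and your pre-infusion samples will show this. The enzyme is a protein subject to digestion and transit, so little activity should remain after the rest of the sampling day plus the washout. Any residue would lower the final control curve and slightly understate the benefit. Your sequence also cancels steady drift in renal function.

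Uricase could falsely lower the readings by continuing to destroy urate in the sample tube, but it would first have to reach the blood. A large protein given orally is not meaningfully absorbed, so this is not a realistic concern.

You should see smaller areas in the two treatment periods than in the two control periods, with lower concentrations during infusion and an earlier return towards baseline. The reduction will probably be moderate, and it can reasonably be attributed to increased intestinal elimination.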